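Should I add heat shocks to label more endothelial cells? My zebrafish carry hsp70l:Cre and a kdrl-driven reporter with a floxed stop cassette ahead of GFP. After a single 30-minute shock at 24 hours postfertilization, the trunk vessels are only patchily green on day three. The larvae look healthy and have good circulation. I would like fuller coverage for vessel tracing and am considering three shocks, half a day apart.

What extra shocks do to a reporter depends on the protein being induced. A specification factor that normally acts briefly, such as Etv2, can abolish its own target's signal when induced repeatedly in zebrafish. Your shocks induce Cre, which simply removes a stop cassette. That excision is permanent, so labeled cells keep it and each new shock gives the others another chance. Go ahead with three, and expect fuller coverage. Include the usual unheated siblings to check for leaky recombination, and confirm that the heated larvae still develop normally.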